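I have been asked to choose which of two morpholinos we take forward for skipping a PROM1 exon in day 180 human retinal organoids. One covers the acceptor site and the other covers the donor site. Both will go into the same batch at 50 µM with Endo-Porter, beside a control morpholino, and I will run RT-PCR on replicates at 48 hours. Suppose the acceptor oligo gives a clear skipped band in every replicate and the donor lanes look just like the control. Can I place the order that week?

My first worry is the timing. In organoids this old, PROM1 exon 4 skipping keeps building for four weeks, so a faint band at two days can undersell a useful oligo. That would matter if I were about to abandon an active candidate, or push its concentration up, because its early yield looked small.

But I would have a direct comparison here. The batch, concentration, delivery reagent and harvest time are shared, and one candidate works while the other stays at background. The acceptor oligo shows that these conditions can produce detectable skipping by 48 hours. I don't need to prove that the donor oligo could never do anything. I only need the better candidate, and another month of culture would be a poor use of organoids for that choice.

The 50 µM dose belongs to the screen alone, since toxicity climbs from 25 µM upward. Any later phenotype work will use 10 µM. If the gel looks as supposed, I will drop the donor oligo and order the acceptor oligo that week.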